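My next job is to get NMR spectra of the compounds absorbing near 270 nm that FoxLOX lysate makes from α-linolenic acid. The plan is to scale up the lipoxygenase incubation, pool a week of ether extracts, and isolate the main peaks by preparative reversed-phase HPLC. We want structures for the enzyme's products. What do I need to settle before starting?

The natural first choice would be to pool everything in methanol and purify with methanol and water. But ether extracts of this reaction carry two 9-methoxy-16-hydroxy trienes, one to one, after methanol handling. I could spend weeks solving the structures of probable solvent artifacts, and a clean spectrum wouldn't tell me where the methoxy group came from.

So I'll begin with a small fresh extract. One aliquot goes onto the LC/MS immediately, with no methanol anywhere in its preparation or elution. Two more will sit at the same temperature, one in methanol and one in dry acetonitrile. I'll inspect both for the free acids, calculated m/z 323 in negative mode, after minutes and again several days later. The early reading matters because I can't assume that even the length of a column run is harmless.

If methanol alone produces the pair, I won't pool in it, and quick formation will rule it out of the preparative eluent too. My first attempt will then be to purify each batch on the day, using acetonitrile and water.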